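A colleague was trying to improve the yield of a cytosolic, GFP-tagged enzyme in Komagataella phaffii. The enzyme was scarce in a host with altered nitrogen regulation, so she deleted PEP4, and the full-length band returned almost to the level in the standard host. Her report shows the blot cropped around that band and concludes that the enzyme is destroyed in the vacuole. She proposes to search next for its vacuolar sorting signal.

The search is premature, because nothing yet places the enzyme in the vacuole. Removing Pep4 could alter amino acid recycling and TORC1 signaling, switching off degradation elsewhere. That mechanism is untested, but even nearly complete rescue can occur without visible vacuolar delivery.

She should first image both hosts, with and without PEP4, using a vacuolar stain, and measure luminal and cytoplasmic GFP separately. A direct substrate should build up inside protease-deficient vacuoles.

Next she should examine the uncropped blot. GFP outlasts its fusion partner in the vacuole, so the low-yield host with intact PEP4 should show luminal fluorescence and a band near 27 kDa. The ratio free GFP / (free GFP + full-length fusion) should exceed that of the standard host and drop without Pep4.

Finally, she should run extracts with and without phosphatase treatment. Reduced phosphorylation after the deletion would suggest an upstream effect.

Vacuolar accumulation with Pep4-dependent GFP release would justify her conclusion. If the recovered enzyme is cytoplasmic, she should report Pep4 dependence, possibly indirect, and leave the site open.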